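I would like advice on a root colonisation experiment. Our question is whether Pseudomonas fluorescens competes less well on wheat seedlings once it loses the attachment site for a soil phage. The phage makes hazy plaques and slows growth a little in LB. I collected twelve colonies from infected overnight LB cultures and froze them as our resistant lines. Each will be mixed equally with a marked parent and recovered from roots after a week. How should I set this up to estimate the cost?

Your estimate depends on those twelve lines really lacking the receptor, and they may be ordinary sensitive cells. Rich broth can leave so little receptor exposed that the parent survives. Competing such survivors would misleadingly suggest that resistance is free.

Begin by finding a medium in which the parent collapses. Try LB alongside MOPS with 20 mM acetate, calcium and iron, using 10⁵ CFU/mL with and without an equal number of phage. After 24 hours of readings, look for visible clearing and a small ratio of infected to uninfected curve area. Labs report mixed results from changing medium, so this test on your own strain is essential.

Retest your lines in the successful medium. Replace sensitive ones by selecting from independent cultures, keeping that medium for precultures, three rounds of streaking and resistance checks. Sequence them with the parent, and require lost adsorption that complementation restores.

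Then inoculate the seedlings. For each verified line, divide the final mutant-to-parent ratio by the starting ratio, with unmarked versus marked parent as your control.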